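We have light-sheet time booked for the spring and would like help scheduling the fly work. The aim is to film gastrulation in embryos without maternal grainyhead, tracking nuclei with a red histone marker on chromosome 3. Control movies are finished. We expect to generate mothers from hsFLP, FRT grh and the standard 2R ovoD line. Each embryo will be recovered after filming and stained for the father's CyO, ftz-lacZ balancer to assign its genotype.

Build your schedule around fluorescence sorting. Females carrying grh over the standard 2R ovoD chromosome die, so that route would leave nothing to film. Disruption of grh by the transgene is suspected but has not been mapped.

Produce larvae carrying hsFLP, your red histone marker, and FRT grh opposite ubi-GFP on the same arm and FRT. Start with heat shocks of one to two hours at 37°C on two consecutive days. Cage the virgin females with males that have no GFP. Before mounting, hand-pick embryos that are dark in the green channel, using GFP embryos and red-only embryos as references. Any germline retaining a wild-type grh copy also deposits GFP, so the dark embryos are the ones you want.

Expect few, and rehearse beforehand. Divide the movies needed by the product of the dark fraction and the fraction mounted at the right stage to get the number to screen.

Test the stain beforehand too, since maternal grh loss can leave ftz-lacZ undetectable. If far fewer than half show stripes, validate another marker or label the movies as having unknown zygotic genotype.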